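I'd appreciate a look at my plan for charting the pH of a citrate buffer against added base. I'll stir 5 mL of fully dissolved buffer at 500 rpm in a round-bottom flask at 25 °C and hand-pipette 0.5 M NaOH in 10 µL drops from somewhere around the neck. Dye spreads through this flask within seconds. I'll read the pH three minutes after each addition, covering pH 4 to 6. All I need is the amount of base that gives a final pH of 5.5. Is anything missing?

Your plan is sound. The distance a drop falls matters when the result depends on how fast it disperses, as when timing a colour change or precipitating particles. In a small stirred flask, a few centimetres can change mixing time severalfold. You, however, are reading the equilibrium pH of a dissolved mixture minutes after mixing has finished. That value is set by composition and temperature, so pipetting by hand from the neck is fine.

1. Calibrate the electrode at 25 °C with fresh pH 4 and pH 7 standards. Use a probe slim enough that its bulb and junction are both covered by 5 mL.

2. Pipette 5.00 mL of buffer into the flask. Rinse and blot the probe, position it clear of the bar, start stirring, and record the initial pH.

3. Add 10 µL of standardised 0.5 M NaOH directly into the liquid. Each addition supplies 5 µmol of base.

4. Wait your three minutes, then write down the pH and the cumulative volume added. Continue until you pass pH 6.

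5. Plot pH against cumulative volume and find the two readings on either side of 5.5. Calling them pH₁ and pH₂, at volumes V₁ and V₂, interpolate with V = V₁ + (5.5 − pH₁)(V₂ − V₁)/(pH₂ − pH₁).

6. Convert that volume to an amount. With V in microlitres, 0.5 × V is the number of micromoles of NaOH needed for 5 mL of starting buffer.

7. Run your usual replicates on fresh portions, and calculate the mean and standard deviation.

Report the mean amount along with the buffer concentration and temperature. For a larger batch of the same buffer, scale the base in proportion to the starting volume.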